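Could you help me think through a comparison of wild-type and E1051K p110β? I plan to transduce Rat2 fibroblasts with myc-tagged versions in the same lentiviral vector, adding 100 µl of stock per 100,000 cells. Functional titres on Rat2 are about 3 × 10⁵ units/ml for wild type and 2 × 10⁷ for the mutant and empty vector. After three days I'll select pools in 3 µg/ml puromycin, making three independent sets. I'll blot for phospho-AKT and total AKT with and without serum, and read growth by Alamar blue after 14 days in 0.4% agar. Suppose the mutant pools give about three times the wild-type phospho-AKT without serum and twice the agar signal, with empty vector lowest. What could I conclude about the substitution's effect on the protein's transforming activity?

Comparing selected pools works well when the stocks have similar titres, because the cells then carry similar numbers of proviruses. Your stocks differ about 67-fold. Adding 100 µl to 100,000 cells gives a multiplicity of about 0.3 for wild type and 20 for the mutant. Roughly a quarter of the wild-type cells will be transduced, most with one copy, whereas nearly every mutant cell will carry many, nominally around twenty.

Puromycin won't even this out, since one copy is generally enough for survival. Three independent sets will reproduce the same imbalance. The empty vector controls for heavy viral exposure, but says nothing about the effect of extra p110β.

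Could the protein levels nevertheless be similar? Expression needn't rise in proportion to copy number, and p110β depends on p85 for stability, which may limit its accumulation. But a difference of only a few-fold could plausibly account for your results, because overexpressed wild-type p110β can itself raise AKT signalling and transform fibroblasts. With this difference in gene dose, a gap of that size is quite likely, and blotting for total AKT would not reveal it.

You could therefore conclude that the mutant pools signal more and grow better in agar, but not that the substitution increases transforming activity. E1051K may well be activating, but its effect here is confounded with a dose difference in the same direction. Dilute the mutant and empty-vector stocks about 67-fold, equivalent to 1.5 µl of stock per 100,000 cells, so that all three go in at a multiplicity of 0.3. Then blot for myc and total p110β to confirm comparable expression. If the mutant still gives more serum-free phospho-AKT and agar growth at equal or lower protein levels, you can attribute that to the substitution.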